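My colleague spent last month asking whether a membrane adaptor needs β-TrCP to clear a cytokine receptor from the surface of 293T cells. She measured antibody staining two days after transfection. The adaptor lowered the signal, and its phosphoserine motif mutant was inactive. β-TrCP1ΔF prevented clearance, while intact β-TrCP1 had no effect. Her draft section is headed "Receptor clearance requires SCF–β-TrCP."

The heading should read "Receptor clearance requires an intact motif." Both interventions obstruct one docking site, possibly for several partners, and the inert control cannot exclude that.

She should compare adaptor and mutant in parental, β-TrCP1/2 double-knockout and add-back cells, normalizing each to its own vector control. Her original heading is earned if knockout erases the adaptor's advantage and add-back recovers it. Clearance that outlasts siRNA would not establish independence, since leftover β-TrCP might suffice. Results elsewhere are mixed and concern a single protein, so she needs to check directly.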